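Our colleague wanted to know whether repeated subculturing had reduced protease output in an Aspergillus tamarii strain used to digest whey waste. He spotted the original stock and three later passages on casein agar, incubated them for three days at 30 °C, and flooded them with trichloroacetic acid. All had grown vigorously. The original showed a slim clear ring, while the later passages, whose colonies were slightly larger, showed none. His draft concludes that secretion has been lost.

These plates cannot support that conclusion. A spreading colony can occupy the agar it has just cleared, so slightly faster growth could erase a slim ring with no change in secretion. Reading a day sooner may fail too, since little enzyme will have built up.

He should repeat the test with a cold period, which arrests the mycelium while protease already released continues to work outward. The acid ended the first assay, so fresh plates are needed.

1. Spot about 1,000 conidia per replicate, keeping agar depth and recipe constant.
2. Incubate for three days at 30 °C and outline the colonies.
3. Keep every plate at 4 °C for seven days without letting it dry.
4. Only then flood with 0.4 M trichloroacetic acid, and record colony diameter C, clearing diameter H, and (H − C)/2.

The timings are not established for this species. Pilot photographs should show stationary colonies and clearing beyond a known producer, and continued spreading in the cold would rule the approach out. Even then, a missing ring does not prove that protease is absent, so he should assay supernatants before claiming a loss.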